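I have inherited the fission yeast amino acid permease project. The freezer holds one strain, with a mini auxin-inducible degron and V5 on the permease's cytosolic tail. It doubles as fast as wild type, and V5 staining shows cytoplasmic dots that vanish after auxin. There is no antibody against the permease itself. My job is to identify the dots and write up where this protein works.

Identifying the dots only tells me where the fusion collects. The degron might hold most of it in the Golgi while a trickle reaches its destination and sustains growth. Auxin could erase the signal either way.

I'll make a matching knock-in with V5 alone, then stain both untreated strains against ER, Golgi and other compartment markers. The V5-only strain supplies my working location, and any disagreement calls for a second tag position. Evidence for this artifact is slim, so I need to see the pair myself. Afterward, the inherited strain can serve for depletion.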